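Can a few leftover residues spoil a whole protein? When the outer portion of a mammalian receptor is displayed on yeast, keeping a short greasy stretch from beside the membrane can sharply reduce display and recognition by shape-sensitive antibodies. The stretch probably makes the protein clump inside the cell. More generally, a construct can fail because of what it still contains.

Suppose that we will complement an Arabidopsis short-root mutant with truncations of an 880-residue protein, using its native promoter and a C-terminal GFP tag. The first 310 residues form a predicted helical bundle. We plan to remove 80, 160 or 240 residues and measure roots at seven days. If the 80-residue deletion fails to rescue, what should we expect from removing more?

Each cut leaves part of a fold attached to the portion being judged. Such scraps may misfold or hinder their neighbours. The broken bundle could burden this protein as the greasy stretch burdens the receptor, so short roots might understate what the rest can do. Unlike the poorly displayed receptor, it might also be present at normal levels.

All three constructs may fail while one lacking the entire bundle rescues. This is only a suspicion for our plant protein, but inactive partial deletions cannot establish a requirement. Test the remainder directly:

1. Add deletions ending near residues 310, 320 and 335, whatever the shorter ones do.
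2. Grow them beside full-length and empty-vector lines, and check abundance by immunoblot.
3. Express root growth above the empty-vector value as a percentage of full rescue.
4. Confirm any recovery in independent lines before calling the bundle dispensable for root growth.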